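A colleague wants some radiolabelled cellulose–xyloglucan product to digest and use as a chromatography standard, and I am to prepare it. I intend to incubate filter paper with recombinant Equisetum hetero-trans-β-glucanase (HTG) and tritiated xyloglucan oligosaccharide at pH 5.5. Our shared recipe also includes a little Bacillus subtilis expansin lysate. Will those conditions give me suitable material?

Seeing expansin beside pH 5.5 makes me pause, because it barely stimulates HTG there, if at all. Were I testing the expansin, I could wrongly declare it inactive, and I would need pH 4.5, bovine serum albumin throughout and a matched empty-vector lysate control. But my colleague only needs labelled product. HTG makes that well at 5.5, its own optimum, and expansin's share of the work has no bearing on the standard. I will keep the recipe at pH 5.5, wash out the unreacted label and hand over the product.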